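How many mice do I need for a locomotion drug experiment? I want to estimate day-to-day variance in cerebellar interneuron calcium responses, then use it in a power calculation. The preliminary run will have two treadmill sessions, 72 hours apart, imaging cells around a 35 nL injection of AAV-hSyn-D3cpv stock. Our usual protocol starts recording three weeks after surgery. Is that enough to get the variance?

Record on days 5 and 8, after giving mannitol (15%, 30 mL/kg, intraperitoneally) 15 minutes before the virus. These interneurons become bright within 3–4 days, yet may last only about six days, or twelve with mannitol. Variance measured at three weeks could reflect degeneration and distort your sample size.

Work back from a conservative day-10 finish: two sessions three days apart must begin by day 7. Do treadmill training before injection. The survival estimates are tentative, so confirm with repeated stacks from day 3 that your cells' axons stay smooth.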